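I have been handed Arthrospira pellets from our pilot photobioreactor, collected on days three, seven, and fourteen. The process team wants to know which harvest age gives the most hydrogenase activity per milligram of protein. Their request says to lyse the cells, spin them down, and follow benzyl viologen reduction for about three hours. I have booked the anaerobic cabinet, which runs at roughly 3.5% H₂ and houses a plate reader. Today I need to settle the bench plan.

I cannot count on the cabinet alone to keep these lysates working. Used directly, they could fade within half an hour or so, and I might mistake that for a poor harvest. What matters most is to desalt first and add reduced glutathione afterward, which may give about twice the peak rate and a much longer trace. Every step must stay anoxic.

1. I will flush a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, plus 10% glycerol, load 0.5 mL of cleared lysate, and collect the protein in about 2.5 mL.
2. I will assay protein in the eluate and dilute to 0.5 mg/mL, including 2.5 mM reduced glutathione. I need a new stock, since oxidized glutathione slows the reaction.
3. Each well gets 20 µL of extract and 200 µL of H₂-equilibrated buffer at 30°C, for 1 mM benzyl viologen overall. That dilutes the thiol, so I will also try wells held at 2.5 mM glutathione.
4. I will read 545 nm for 200 minutes within the linear range, calibrating in matching wells with viologen reduced by titanium(III) citrate.
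5. To allow for lags, I will fit minutes 0–30, the steepest half hour, and minutes 120–150. Activity in µmol H₂/min/mg is blank-corrected slope per minute × well volume in mL ÷ (2 × absorbance per mM × mg protein in the well).

I do not know that the benefit carries over to Arthrospira, so one lysate goes in untreated, desalted, and desalted with thiol. Neither glutathione alone nor hydrogenase-free extract should color the dye. I will also add hydrogenase-free extract to prereduced viologen, because reoxidation could flatten a trace while the enzyme is still working.

If a sample meets air, I will use 10 mM glutathione for it, expect slow and partial recovery, and flag it separately.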